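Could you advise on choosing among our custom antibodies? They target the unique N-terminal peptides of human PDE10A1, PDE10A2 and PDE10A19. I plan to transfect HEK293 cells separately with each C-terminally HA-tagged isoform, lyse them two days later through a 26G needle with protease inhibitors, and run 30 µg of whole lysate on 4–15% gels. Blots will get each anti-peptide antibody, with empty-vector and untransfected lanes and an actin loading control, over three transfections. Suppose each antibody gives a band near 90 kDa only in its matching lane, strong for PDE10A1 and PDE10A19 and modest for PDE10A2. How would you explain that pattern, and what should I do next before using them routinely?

The first thing I would consider is whether your handling treats the isoforms differently. PDE10A2 can be palmitoylated near its N-terminus and associates with membranes, so needle lysis without detergent could leave it on membrane fragments. That would matter if you spun them out, but you are loading whole lysate, and SDS will solubilise them. Heating with reducing agent also tends to remove palmitate that might obscure the epitope. Protease inhibitors will not preserve phosphorylation, but its loss should, if anything, help an antibody raised against an unmodified peptide. The HA tag sits at the opposite end of a denatured protein and should not interfere.

The other question is whether the PDE10A2 construct expresses poorly. A complete failure would make a blank lane uninterpretable, but you have a band of the expected size, found only in the matching lane, so protein is present and recognised. A severalfold difference in expression could explain its modest intensity and would make that lane a somewhat less demanding test of the other two antibodies. It would not undo the matching pattern. Actin cannot settle this, because it reports loading rather than transgene expression. Different antibodies also vary widely in affinity and titre, so unequal signals are unsurprising.

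I would read the pattern as three antibodies that each recognise their intended isoform selectively on Western blots. The modest PDE10A2 band most likely reflects a weaker antibody or somewhat lower expression, and is no reason to reject it. Next, probe the same lysates with anti-HA. Similar HA signals would point to the antibody, which you can then titrate, while a weaker PDE10A2 signal would point to abundance, in which case you should recheck cross-reactivity at HA-matched loading. Then take all three forward, confirming detection at endogenous levels in a suitable human sample, ideally with a knockdown control, and validating separately for staining or immunoprecipitation.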